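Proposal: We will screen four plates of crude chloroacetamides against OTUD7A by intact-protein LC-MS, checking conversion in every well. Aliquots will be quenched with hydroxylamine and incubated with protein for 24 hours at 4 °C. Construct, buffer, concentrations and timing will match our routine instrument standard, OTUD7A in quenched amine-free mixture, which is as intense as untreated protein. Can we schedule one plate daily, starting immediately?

Review: Failed couplings are the usual objection to crude libraries, but your conversion checks will identify them.

I looked instead at the unremoved reagents, because remnants of one step can depress the readout of the next. Hydroxylamine does this to OTUD7B and ZRANB1, which is why targets are tested individually and sensitive ones screened unquenched. The loss requires a susceptible protein, though. Your standard shows that this very construct keeps its signal through the same exposure, so you aren't relying on a homologue.

Go ahead with one plate daily. Quench each aliquot just before use, at the standard's concentration, and read it the next day. No extra pilot is needed.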